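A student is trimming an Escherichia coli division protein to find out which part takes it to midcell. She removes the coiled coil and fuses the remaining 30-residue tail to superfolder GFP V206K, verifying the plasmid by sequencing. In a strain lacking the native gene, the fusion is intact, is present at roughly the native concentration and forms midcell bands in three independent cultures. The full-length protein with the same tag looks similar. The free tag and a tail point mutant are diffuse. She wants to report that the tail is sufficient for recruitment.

**1. When can such an experiment overstate sufficiency?**

It can do so when the tag supplies pairing that the deleted domain used to provide. mCherry, although nominally monomeric, appears able to do this in bacteria. Diffuse tag-only and mutant controls would miss it, because localization would require both the binding sequence and tag association. The remedy is to compare a strictly monomeric tag with dimerizing variants of itself.

**2. Does that concern apply to her construct?**

No. Her GFP has lysine at position 206, which disrupts the dimer interface, in place of the valine in the original superfolder GFP. The tail therefore already localizes on a monomeric tag. Dimerizing variants would help explain a diffuse fusion, but hers forms bands.

**3. What should she do now?**

She should divide cells with bands by all fluorescent cells, counting about 100 per culture, and report the tail as sufficient for recruitment without an added dimerizer. She needs no new constructs. The tail might still associate with itself, and any claim about function requires its own assay.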